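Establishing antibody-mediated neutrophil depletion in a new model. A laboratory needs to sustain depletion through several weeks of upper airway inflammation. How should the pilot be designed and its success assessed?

Run a small, full-length pilot in the inflamed model, since depletion often fades after a week.

1. Compare isotype, 1A8 alone (200 µg intraperitoneally three times weekly), and 1A8 (25 µg daily) plus anti-rat kappa (50 µg on alternate days). Start one day before challenge, with four mice per arm per harvest.
2. Sample blood weekly just before dosing, and airway tissue at day 3, midway and the end.
3. Count with beads, using intracellular Ly6G because surface staining is masked. Exclude vascular cells with intravenous CD45 and avoid bone marrow when dissecting. Count nasal Siglec-F+ and Siglec-F− neutrophils separately at each harvest, since the combination may deplete the former more consistently, which totals hide. This may vary between models, so check yours.
4. Define success beforehand, such as 90% reduction in blood and 80% in each tissue subset, with monocytes and eosinophils preserved. Confirm by S100A9 histology.

If counts rebound, use shorter depletion windows or genetically neutropenic mice.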